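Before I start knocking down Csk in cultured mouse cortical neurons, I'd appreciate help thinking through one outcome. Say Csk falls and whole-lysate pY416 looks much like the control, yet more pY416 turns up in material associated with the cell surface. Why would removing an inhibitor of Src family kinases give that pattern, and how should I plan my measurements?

That is what happens in embryonic mouse cortical neurons two days after transfection and plating. Total pY416 hardly changes, while the share co-purifying with surface proteins goes up, so lysates alone can wrongly suggest that nothing happened.

The reason is unsettled. Csk may act chiefly at the plasma membrane, with unaffected kinase elsewhere swamping a local activation. Or knockdown may cause more already active kinase to bind surface proteins.

The same plan detects the change in either case. Label intact knockdown and scrambled cultures with cold sulfo-NHS-biotin, then quench with glycine. Extract with Triton X-100 plus protease and phosphatase inhibitors, avoiding SDS so that the kinases keep their partners. Retain an input sample, isolate labeled proteins on streptavidin, and measure pY416 in both on a single blot.

When labeling, capture and loaded proportions match, a raised pull-down-to-input ratio demonstrates a greater surface-associated share, without identifying the mechanism. Report the two signals and their ratio, and describe an increase as a larger share of active kinase associated with surface proteins.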